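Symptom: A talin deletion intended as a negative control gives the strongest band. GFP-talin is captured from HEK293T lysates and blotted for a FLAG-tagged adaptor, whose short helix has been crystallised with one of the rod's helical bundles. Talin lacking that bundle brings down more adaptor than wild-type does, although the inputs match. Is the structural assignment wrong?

The structure may well be right. Talin folds back on itself, so wild-type can be a low, masked baseline. Deleting one bundle may expose similar sites that outweigh the one lost, and a destabilising point mutation can do likewise.

Repeat at least three times, normalising to captured talin. Test the original bundle and other candidates as short fragments, and check that mutating the adaptor's helix abolishes the gained binding. If both tests succeed, infer additional sites. Before claiming that talin has opened, test an independent activating mutation with and without the deletion.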